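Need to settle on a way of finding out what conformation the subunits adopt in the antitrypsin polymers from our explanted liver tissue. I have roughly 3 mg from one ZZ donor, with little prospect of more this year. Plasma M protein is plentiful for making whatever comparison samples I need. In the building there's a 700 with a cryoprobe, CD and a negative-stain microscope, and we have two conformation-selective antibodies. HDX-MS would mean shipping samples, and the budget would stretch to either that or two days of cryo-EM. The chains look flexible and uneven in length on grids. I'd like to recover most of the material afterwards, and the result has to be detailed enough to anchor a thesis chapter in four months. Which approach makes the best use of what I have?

I'd use natural-abundance methyl NMR on the 700, provided a rehearsal with plasma protein works. It needs no labelling, reports on sites throughout the fold and gives the sample back. The flexibility that complicates cryo-EM helps here, because subunits move faster than the whole chain. Sensitivity will be your main risk.

Spend the first month making native, cleaved, latent and heat-polymerised M protein. Cleave at P1-P1′ with chymotrypsin and purify by anion exchange. Much is lost as covalent complex, but you have plenty. Glu-C leaves the inserted strand four residues short, creating differences near the base of sheet A that look polymer-specific.

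Your 3 mg gives roughly 190 µM subunits in a 300 µL Shigemi tube, or less if you select the shortest chains by gel filtration for sharper lines. Rehearse at slightly below your expected concentration, with heat polymers of similar length. Use phosphate-buffered D2O with azide and record 1D proton spectra of the upfield methyls, since a natural-abundance SOFAST-HMQC is realistic only for concentrated monomers (about a day each). Run polymer and cleaved protein at 55 °C to sharpen the signals, allowing overnight for polymer. Keep native runs brief at that temperature, since it polymerises. Commit the liver sample only if the rehearsal resolves peaks that distinguish the states and you recover the material well.

Before loading it, reserve 300 µg for other measurements. Collect in blocks of a few hours, and run native and SDS gels before and afterwards, since proteolysis could itself produce a cleaved-like spectrum. Meanwhile, use both antibodies in ELISA and negative stain as independent support. CD will add little.

A close match to cleaved protein would support a fully inserted sheet A, though it would rest on a limited set of peaks and would not by itself prove how the subunits link. Published methyl assignments will help you locate differences. Expect some around the Z substitution, unless you can get plasma Z for the reference, and in the glycan signals, since liver polymers carry immature sugars.

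If the rehearsal is too weak by week six, spend the budget on HDX-MS against the same references. It should consume only a few hundred micrograms and give peptide-level detail, so book a provisional slot now. Cryo-EM with bound Fabs is the better route to the linkage itself, but two days on flexible chains is too much of a gamble for your deadline.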